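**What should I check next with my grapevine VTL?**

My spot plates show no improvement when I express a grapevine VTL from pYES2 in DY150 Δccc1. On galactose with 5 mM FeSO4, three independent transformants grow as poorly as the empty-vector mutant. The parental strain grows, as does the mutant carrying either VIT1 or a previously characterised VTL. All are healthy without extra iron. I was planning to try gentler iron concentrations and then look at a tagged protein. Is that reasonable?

Yes, that is the right order. A change of host comes first when a VTL gives a negative in BY4741, where rescue can be missed despite being visible in DY150. You are already working in DY150, and your reference VTL rescues there, so continue with ordinary troubleshooting.

Pour a series below your present dose, for example 1, 2, 3 and 4 mM FeSO4, and keep the same controls on every plate. Look for a concentration at which the empty-vector mutant is impaired and your transformants consistently do better. They need not catch up with the parent.

Next, use an immunoblot to see whether the tagged protein accumulates after galactose induction, and examine a fluorescent fusion to see which membrane it reaches. Bear in mind that a tag can itself disturb function or targeting. A protein that is scarce or stuck in the endoplasmic reticulum may never have had a fair test.

If nothing changes, report that it did not complement DY150 Δccc1 under the conditions tested. It could still carry iron in grapevine.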